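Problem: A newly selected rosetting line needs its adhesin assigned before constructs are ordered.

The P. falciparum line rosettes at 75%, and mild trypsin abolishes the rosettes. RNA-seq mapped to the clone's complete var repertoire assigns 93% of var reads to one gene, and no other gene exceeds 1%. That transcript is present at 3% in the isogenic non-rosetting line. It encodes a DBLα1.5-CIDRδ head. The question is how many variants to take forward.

Action: Take the dominant variant forward alone and confirm its function.

Several candidates need parallel testing when selection leaves two or more abundant var transcripts. Cells might then display a passenger beside the adhesin, and neither staining nor absence from the control would tell them apart. Here one gene supplies 93% of the reads and nothing else exceeds 1%, so there is no abundant rival. This is ordinary single-variant expression. The low level in the non-rosetting line does not count against it, and the head structure and trypsin sensitivity both fit.

Express its NTS-DBLα and adjacent CIDR. Check binding to uninfected erythrocytes by flow cytometry, starting at 100 µg/ml for an hour on ice, with rosetting and non-rosetting control domains. Raise IgG to the NTS-DBLα, stain both lines, and test disruption at 0.1–100 µg/ml for an hour at 37°C against irrelevant IgG. Assign the adhesin when the three results agree. Constructs from the minor transcripts are unnecessary.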